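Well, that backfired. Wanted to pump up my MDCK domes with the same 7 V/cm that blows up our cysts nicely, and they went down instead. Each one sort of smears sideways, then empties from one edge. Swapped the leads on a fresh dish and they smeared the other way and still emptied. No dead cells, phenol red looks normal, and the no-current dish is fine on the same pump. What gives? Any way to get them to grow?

That sounds like electrotaxis. MDCK sheets migrate in fields of this strength, and the reversal with polarity fits. The moving sheet probably drags each dome until its rim leaks, whereas cysts have no surrounding sheet pulling them.

Stall the migration and the same field can inflate domes too. Try about 25 µM LY294002, a PI3K inhibitor, preincubated for an hour and kept in the perfusate. Remove silicone stencils first, since they absorb it. Titrate carefully, because 50 µM can reverse migration. Expect growth only where the sheet stops, and keep a treated no-current dish, since the drug may itself affect transport.

To check the cause, image every two to five minutes with fluorescent dextran in the bath. Look for sheet movement followed by dye entering at the emptying edge.

Otherwise, try 1, 2 and 4 V/cm, though migration may start before swelling does. Reversing polarity every minute or so should reduce drift but may also cancel inflation. Confining cells on adhesive islands could help anchor the domes.

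If you just want bigger domes, try 10 µM forskolin without current, testing one dish first because MDCK strains differ.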